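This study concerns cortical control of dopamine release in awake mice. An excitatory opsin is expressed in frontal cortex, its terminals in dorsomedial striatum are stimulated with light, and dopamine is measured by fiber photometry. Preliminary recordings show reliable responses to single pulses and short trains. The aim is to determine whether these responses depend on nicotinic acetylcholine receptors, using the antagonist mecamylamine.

The primary analysis will use only sessions in which mecamylamine is infused at the recording site through an optofluid cannula. Null results from systemic dosing will not count as evidence of independence, because 10 mg/kg can spare optogenetically evoked dopamine even while strongly suppressing sensory responses.

Each session will comprise a 7.5-minute baseline with stimulation every 30 seconds, delivery of 2 µg/µL drug at 0.06 µL/min, and a matching recording after 10 minutes of infusion. Every animal will also receive saline on a separate day, in counterbalanced order.

Both recordings will be z-scored together. The outcome will be 100 × post-infusion peak / baseline peak, with peaks taken within two seconds of stimulation. Drug and saline will be compared within animals at each pulse number.

We anticipate that a little under half of the response will remain, although support for these settings is narrow. Residual release will not be assumed to be non-nicotinic, since block may be incomplete. Because concentrated mecamylamine can inhibit NMDA receptors, we will test whether evoked cholinergic interneuron calcium signals persist.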